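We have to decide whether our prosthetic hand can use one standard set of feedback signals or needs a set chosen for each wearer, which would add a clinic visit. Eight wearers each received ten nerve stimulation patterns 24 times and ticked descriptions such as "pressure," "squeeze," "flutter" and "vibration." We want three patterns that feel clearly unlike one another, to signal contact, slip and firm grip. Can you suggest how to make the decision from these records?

A quick correlation of wearers' word profiles could commit you to needless individual fitting. A contrast that one wearer calls "pressure" versus "flutter" may be "squeeze" versus "vibration" to another. Baseline correction cannot align those different words, yet the same two signals might serve both people.

Base the decision on distances within each wearer. Convert perceived trials into word proportions per pattern, and calculate the Euclidean distance for all 45 pattern pairs. Correlate these 45 values between every two wearers and average the results. Check that agreement holds within clusters, because one dominant division may supply only two useful signals. Also regress distances on stimulation parameter differences to see whether intensity alone explains them.

If wearers agree, divide each person's distances by their maximum and average across people. Shortlist the trio whose smallest distance is largest, and inspect it in each wearer. Favor individual fitting if distances disagree between wearers yet repeat well across random halves of each wearer's trials.

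Evidence for this approach is still thin, so have wearers rate the shortlisted patterns' dissimilarity directly before committing.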